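A tumour biologist would naturally assume that melanoma cells which pass a viability test are fit to inject. Yet I read that B16F10 cells grown crowded turn black and make smaller or fewer tumours in mice, however viable they are. They probably arrive in a more mature, slower-growing state.

Retinal physiologists have a similar difficulty. Returning to darkness ought to show whether a recording has drifted, but the intervening light probably loosens the circuit's suppression of weak responses, so a fading cell can look steady. In both cases, the measurement partly reports where the material has been.

Now for my own job.

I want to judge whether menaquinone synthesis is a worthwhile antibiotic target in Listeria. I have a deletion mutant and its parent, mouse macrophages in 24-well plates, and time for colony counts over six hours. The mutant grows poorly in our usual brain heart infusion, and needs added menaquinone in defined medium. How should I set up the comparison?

My bacteria will spend much longer in their starter culture than in the assay, and states acquired beforehand tend to persist. The flask corresponds to the crowded dish or the earlier light, and the macrophage to the mouse or the return to darkness.

My error would resemble the retina's, with a defect concealed, though by another route. Broth can supply menaquinone, washing leaves it in the membrane, and each molecule is reused. I could discard a good target. Nor can I copy the melanoma remedy, since a fresh, sparse broth culture would have the same supply.

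The fact to remember is that these mutants can look sick in broth and still multiply normally in macrophages for hours, probably on imported cofactor. So I'll grow both strains overnight in defined medium with limiting menaquinone, titrating around 25 ng/ml for reduced yield with good viability. Matching cultures will get an ample amount. I'll assay every inoculum with and without menaquinone added back, at a separately titrated dose, and count doublings from after entry. If carryover hides a requirement, only the depleted mutant should fail, and add-back should rescue it.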